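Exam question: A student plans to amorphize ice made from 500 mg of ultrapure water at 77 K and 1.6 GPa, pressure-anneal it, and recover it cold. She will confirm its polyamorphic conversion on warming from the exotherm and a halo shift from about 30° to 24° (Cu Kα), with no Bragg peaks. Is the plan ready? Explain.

Model answer: She infers a process from heat release and two end states, which is unsafe wherever another process can produce the same observations. Densified LiCl solutions, for example, can mimic water while only relaxing, probably because they become mobile at a similar temperature. Laboratories report mixed results there, so anyone using solutions should check for a separate, lower glass transition in the dense state and follow the change by diffraction.

That imitation, however, requires enough solute to dominate the glass. Her sample has none. It is high-density amorphous ice, whose conversion is the established behavior against which solutions are judged.

The plan is ready. She should record the first pattern, warm just through the exotherm, stopping short of crystallization, and record the second. If the expected shift appears, she can call the product low-density amorphous ice.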